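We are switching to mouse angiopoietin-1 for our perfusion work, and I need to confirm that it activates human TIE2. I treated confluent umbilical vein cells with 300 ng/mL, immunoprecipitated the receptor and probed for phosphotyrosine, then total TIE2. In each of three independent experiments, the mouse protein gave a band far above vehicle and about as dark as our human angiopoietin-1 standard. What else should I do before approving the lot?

You can finish this with the blots you have. Trouble arises when a weak or poorly oligomerized angiopoietin, sometimes one from another species, activates just a little TIE2 at cell contacts. Averaging over the whole cell then leaves a nearly flat lane, and you would need junctional phospho-to-total staining before declaring the ligand inactive. Your protein produces a band comparable to the standard, so its response has plainly survived that averaging.

Quantify unsaturated exposures in the ordinary way. Subtract local background, divide each phosphotyrosine band by its total TIE2 band, and express the result relative to vehicle on the same membrane. Check that the signal sits at the receptor's expected size and that uneven recovery does not explain the difference. Plot the three experiments as separate replicates beside the human standard.

If normalization agrees with what you see, approve the lot as an activator of human TIE2 at 300 ng/mL. Note the lot number, cells and treatment time. A claim of equal potency would require a dose curve, but your present question needs no further experiment.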